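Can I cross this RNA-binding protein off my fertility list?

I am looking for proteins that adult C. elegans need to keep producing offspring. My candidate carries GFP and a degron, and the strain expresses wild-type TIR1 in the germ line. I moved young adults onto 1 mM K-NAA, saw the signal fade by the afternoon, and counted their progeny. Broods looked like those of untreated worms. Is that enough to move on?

Keep it on the list until you have also counted broods on IAA. These two auxins are not interchangeable: in larval growth assays, the same target can show a severe phenotype with one and a much milder one with the other. Which is stronger varies, and watching GFP fade will not tell you. The evidence covers only a few targets and concerns development, so you will need to see for yourself whether adult fertility behaves likewise.

Divide age-matched adults among 4 mM K-NAA, ordinary plates, 4 mM IAA and ethanol-only plates. Use 1% ethanol if your IAA stock is 400 mM. Give the TIR1 parent without the tag the same treatments, so that you can recognize effects of the chemicals on reproduction. Compare each auxin's broods with its own control, look at the gonads, and allow two hours or more before judging germline GFP.

A repeatable, tag-dependent fertility defect on either compound counts, whatever the other shows. Normal broods with verified depletion on both justify "no requirement detected," although invisible traces of protein could still be doing the job.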